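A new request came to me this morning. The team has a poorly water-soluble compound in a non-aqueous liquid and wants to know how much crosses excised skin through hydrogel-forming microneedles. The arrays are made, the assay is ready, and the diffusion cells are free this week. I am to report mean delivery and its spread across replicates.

A rushed mean could include zeros from arrays that had simply left the skin, making the compound look poor and erratic. If I just rest a porous weight on each backing, some needles may lift before absorbing tissue water, and I cannot count on the vehicle to swell them.

I therefore need a restraint that is fixed to the cell and open to liquid. I will attach the skin beneath a 0.5 mm spacer ring, support it on dental wax, and push the array in for 30 seconds. A stiff steel grid goes across the ring, followed by the donor, and I will clamp the lot to the receiver. Then I can add about 1 mL of formulation and seal it.

I also need sink conditions, controls without arrays, and a first sample by 15 minutes. Before averaging, I will inspect each array and record any lifted, unswollen ones as retention failures.

The spacer thickness rests on little evidence, so I will first check that ours stay seated with room to swell.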